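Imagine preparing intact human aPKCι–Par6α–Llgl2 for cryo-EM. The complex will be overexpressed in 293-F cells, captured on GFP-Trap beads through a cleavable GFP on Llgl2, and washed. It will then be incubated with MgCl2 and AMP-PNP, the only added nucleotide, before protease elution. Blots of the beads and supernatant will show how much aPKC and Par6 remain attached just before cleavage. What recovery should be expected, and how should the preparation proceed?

Begin with what puts a band in each fraction. Llgl2 is anchored through GFP, whereas aPKC and Par6 are retained through their association with Llgl2. Any aPKC–Par6 that dissociates moves into the supernatant. The retained fraction is therefore

F = (bound aPKC / bound Llgl2 after incubation) ÷ (bound aPKC / bound Llgl2 before incubation),

and the same expression applies to Par6.

Next, ask what could lower F. In ATP, the kinase can phosphorylate Llgl2, and washed complex comes apart quickly. F falls to roughly 0.2 in a few minutes, even at 16 °C and with no regulators. Someone measuring acceleration by Cdc42 and Crumbs would have very little signal left to work with. That is the reason for preloading with Mg-ADP in kinetic experiments, since it keeps F high until ATP and the regulators are both present.

Now apply this to the planned incubation. Its only nucleotide is AMP-PNP, a nonhydrolyzable analogue that does not support this release, so aPKC and Par6 stay in the bead fraction. No regulators are being added either. F should remain close to its value in buffer alone, and an ADP preload would have no rapid release to suppress. It would also introduce a second nucleotide into a sample meant to contain one.

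The ordinary procedure follows from this.

1. Wash the captured complex in the cold to remove lysate and its nucleotides, and save a sample of the starting beads.
2. Add MgCl2 and AMP-PNP directly, and incubate as planned.
3. Blot matched samples of beads and supernatant, keeping the bands within the linear range, and calculate F.
4. Cleave the tag, keeping AMP-PNP in the buffer.
5. Check by size-exclusion chromatography that the three proteins elute together, since retention on beads doesn't by itself guarantee a homogeneous sample.

Take retained aPKC and Par6 as evidence of intact complex, and carry the co-eluting peak forward to grids without an ADP step.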